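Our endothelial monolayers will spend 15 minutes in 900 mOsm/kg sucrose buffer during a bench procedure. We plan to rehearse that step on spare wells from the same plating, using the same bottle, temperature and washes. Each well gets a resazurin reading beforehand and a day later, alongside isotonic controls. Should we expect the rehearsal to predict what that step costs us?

Uneven seeding needn't worry you, since each well supplies its own baseline.

Your plan does resemble those that impose a stress with just one agent. Any harm peculiar to that agent gets counted with the stress, which misleads when the result is applied to another. Sucrose, for instance, can injure endothelial monolayers more than NaCl at equal nominal osmolality, so a sugar test may understate tolerance of shrinkage itself. Labs disagree about this, and you should check it if you ever want a general limit.

But you are carrying nothing from one solute to another. The rehearsal uses the very solution and handling of the real step, so any sugar-specific injury belongs in your estimate. Expect the two to agree within ordinary scatter. Go ahead with sucrose alone, and divide each well's final-to-initial ratio by that of the identically washed controls.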